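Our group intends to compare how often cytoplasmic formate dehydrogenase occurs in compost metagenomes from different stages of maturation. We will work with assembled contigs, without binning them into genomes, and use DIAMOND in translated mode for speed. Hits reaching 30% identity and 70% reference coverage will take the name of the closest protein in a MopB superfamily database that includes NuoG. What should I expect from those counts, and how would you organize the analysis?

Overall similarity cannot guarantee that a protein has a required residue, whichever program calculates it. Formate dehydrogenase needs cysteine or selenocysteine as its metal ligand, while its complex I relative Nqo3/NuoG lacks that ligand.

In BLASTX searches of prokaryotic genomes, apparent NuoG subunits can be counted as the enzyme even when Nqo3 is represented. The evidence there is thin and gives no established rate. For DIAMOND on compost contigs, treat overcounting as a risk whose size you must find out from your own data. I would proceed as follows.

1. Search the nucleotide contigs with your chosen filters, then translate the matching regions. Avoid relying on predicted proteins, which may stop at a selenocysteine codon.
2. Put every hit into an alignment with reference enzymes and locate the ligand column. Give high scores no exemption, as this is the main protection for your comparison.
3. Hold back sequences that do not run intact from the N-terminal iron-sulfur cluster to that column. Track their number in each sample, since some assemblies may be more fragmented than others.
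4. Count the formate dehydrogenase hits with cysteine or selenocysteine in the column. Include an in-frame UGA as a possible selenocysteine.
5. When only a handful lack both, remove them and keep the rest. When many do, examine adjacent genes for a few dozen on sufficiently long contigs.
6. Revisit the translation and alignment of any that adjoin formate dehydrogenase partners or selenocysteine machinery before rejecting them.
7. Remove those that adjoin nuo genes, try a more varied NuoG reference set, and repeat the count with the same residue test.

How much accuracy this adds has not been established, but it takes little effort to script. Apply it identically to all samples, and compare the compost stages using the checked counts.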